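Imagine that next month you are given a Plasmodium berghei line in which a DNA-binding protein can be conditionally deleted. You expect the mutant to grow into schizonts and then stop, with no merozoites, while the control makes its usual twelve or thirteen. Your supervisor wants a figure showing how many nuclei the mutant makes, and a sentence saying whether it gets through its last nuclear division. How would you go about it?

Many of you would add Hoechst and call each dot a nucleus. Here is the trouble. When pbsip2 is knocked out in this parasite, over a third of the arrested schizonts can have more than ten dots, yet only a few percent have more than ten nuclei on a Giemsa smear. The same defect looks mild or severe depending on your slide, so you must check your mutant both ways.

Why the difference? Plasmodium pulls its chromosomes apart inside a closed envelope, so you are probably seeing several sets in one undivided nucleus. But Giemsa might run crowded nuclei together, and the samples are also prepared and imaged differently.

So inject mice with mature schizonts, and six hours later start synchronized mutant and control cultures side by side. From about 18 to 28 hours after injection, until the controls have matured, make Giemsa thin smears every two hours. Count nuclei, and note merozoites separately. At the final time point, give an aliquot of each culture Hoechst 33342, at 1 µg/ml in PBS for ten minutes at 37°C, and count foci.

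Have someone code the samples. Use the same bins throughout: two to five, six to ten, and more than ten. Begin with a hundred schizonts per stain and condition in each of three independent experiments. Compare mutant with control within each stain, and expect some drop even with Hoechst. Then measure DNA content by Hoechst flow cytometry. A normal value argues against a big replication defect, though a modest one could remain.

Now for your supervisor's sentence. Make sure the stains agree in segmented controls, and fix your scoring if they do not. When only unsegmented cells disagree, turn to an envelope marker or electron microscopy. Shared envelopes mean undivided nuclei, and separate ones mean Giemsa undercounted.

Draw two panels, "Giemsa nuclei" and "Hoechst foci," and make no firm claim about the last division until you have seen the envelopes.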